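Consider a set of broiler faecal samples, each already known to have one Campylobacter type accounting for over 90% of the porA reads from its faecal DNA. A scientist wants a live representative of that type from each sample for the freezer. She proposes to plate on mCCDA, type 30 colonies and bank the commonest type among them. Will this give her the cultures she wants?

Colonies reach the freezer through growth and picking. In more evenly mixed samples, that route can miss abundant types and put a minority type first.

Here the leading frequency exceeds 0.9, so 30 random draws would on average include more than 30 × 0.9 = 27 colonies of that type. Real picks need not behave randomly, but they do recover the dominant type at this level in broiler faeces. Any minor types they miss are irrelevant to her collection. She should type the 30 colonies and bank the commonest type as planned.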